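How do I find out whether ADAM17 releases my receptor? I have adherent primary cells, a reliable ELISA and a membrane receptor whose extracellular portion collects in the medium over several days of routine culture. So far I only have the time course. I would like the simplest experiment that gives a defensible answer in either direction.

Use stable knockdown. Adding BB-94 or GM6001 is easier, but it cannot give you a defensible negative. Prolonged basal shedding may continue almost normally at high doses, changed every day, even when ADAM17 contributes substantially. How widespread this is remains unknown, though running drugs beside the knockdown will show whether it affects your system.

Introduce at least two independent lentiviral shRNAs into separate cultures, with non-targeting, empty-vector and untransduced controls. Allow 48 hours each for expression, puromycin selection and recovery. Then collect fresh medium for 72 hours, confirming depletion by western blot on either side of that window. Measure the medium, since cellular receptor need not rise when shedding falls. Correct for cell number and compute 1 − (knockdown ÷ non-targeting control) across three or more biological replicates and two isolates.

Back this up by overexpressing TIMP-1, TIMP-2 and TIMP-3 one at a time, at doses that avoid apoptosis. ADAM17 predicts inhibition by the last alone.

Two concordant decreases support dependence. A precisely measured absence of change after deep depletion argues against a major role. Weak depletion or disagreeing hairpins settle nothing.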